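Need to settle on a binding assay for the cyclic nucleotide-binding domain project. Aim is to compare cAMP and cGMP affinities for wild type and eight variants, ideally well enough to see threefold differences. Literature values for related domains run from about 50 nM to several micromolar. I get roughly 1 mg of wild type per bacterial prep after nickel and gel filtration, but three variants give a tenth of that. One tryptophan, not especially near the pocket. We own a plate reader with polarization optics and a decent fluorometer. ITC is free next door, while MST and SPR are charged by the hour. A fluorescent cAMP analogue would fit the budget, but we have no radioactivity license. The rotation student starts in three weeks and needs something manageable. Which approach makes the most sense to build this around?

I'd build it around competition fluorescence polarization. It uses little protein, suits a student, and measures unlabeled cAMP and cGMP against the same probe.

- Start with 2 to 10 nM fluorescein-labeled cAMP, such as 8-Fluo-cAMP, in black low-binding 384-well plates. Use 20 µL per well in HEPES-buffered saline with 0.01% Tween 20.
- Titrate each protein from about 1 nM to 10 µM to get its own probe Kd, since mutations can change that too.
- Compete at 50 to 70% probe bound, using 12 threefold dilutions from 300 µM nucleotide. Reread after an hour to confirm equilibrium.
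- Fit an exact competition model, because protein depletion makes simple IC50 conversions unreliable. Three independent runs should resolve threefold differences.

Watch for cAMP carried over from E. coli, which can survive gel filtration and distort affinities. Check A260/A280, and dialyze extensively or refold if it is high.

Before the student arrives, confirm that wild type gives a displaceable signal, ideally 80 mP or more. If it doesn't, try 8-NBD-cAMP, which brightens in many of these pockets, on your fluorometer. Use the free ITC to validate wild type with both nucleotides, at about 20 µM protein. It is too hungry for the scarce variants, so pay for MST only if one of those won't bind either probe.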